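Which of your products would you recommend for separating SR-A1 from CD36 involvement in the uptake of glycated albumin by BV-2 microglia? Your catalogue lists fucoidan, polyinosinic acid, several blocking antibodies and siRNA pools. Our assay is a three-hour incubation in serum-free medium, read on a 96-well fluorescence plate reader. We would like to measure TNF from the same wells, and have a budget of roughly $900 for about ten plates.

I'd choose two blocking antibodies, against mouse SR-A1 and mouse CD36, with matched isotypes. Fucoidan and polyinosinic acid cannot assign uptake to a single receptor, and both can stimulate TNF release.

Look for function-blocking, azide-free, low-endotoxin formats. Clone 2F8 is the usual SR-A1 choice, but it recognises the C57BL/6 variant poorly, and BV-2 cells come from that strain, so check strain reactivity before ordering.

1. Seed about 20,000 cells per well overnight in black, clear-bottom plates.
2. Pretreat for 30 minutes with each antibody, both together, isotypes or vehicle. Pilot 5, 10 and 20 µg/mL.
3. Add labelled glycated albumin for three hours, including unglycated albumin and antibody-only controls. Check the albumins for endotoxin.
4. Collect supernatants for TNF, then wash three times, read fluorescence and normalise to a nuclear stain.

At 10 µg/mL in 100 µL, twelve wells per plate over ten plates uses 120 µg of each antibody. Check current prices, since four antibodies could take most of your $900, and ten full ELISA plates are unlikely to fit as well. Freeze the supernatants and assay the key conditions first.

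If suitable antibodies cost too much, choose Msr1 and Cd36 siRNA pools plus a non-targeting control. They go further, but need transfection optimisation and confirmed knockdown at 48 to 72 hours.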